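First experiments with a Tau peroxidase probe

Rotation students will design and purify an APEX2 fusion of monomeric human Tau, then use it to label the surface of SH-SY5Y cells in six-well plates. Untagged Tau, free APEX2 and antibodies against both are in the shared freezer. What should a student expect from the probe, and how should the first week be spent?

1. Clone APEX2 onto Tau's C-terminus. Expect this version to bind the cells efficiently, with more retained as you add more. The N-terminal version can fail to bind at all, although that end is remote in sequence from the heparin-binding repeats. Why it fails is unsettled.
2. Set up wells for the probe, untagged Tau and free APEX2, matched at about 200 nM, plus an untreated well. Untagged Tau shows what the cells can bind, and free enzyme shows how much the tag sticks by itself.
3. Incubate for 30 minutes at 4 °C and wash cold. Chilling limits internalization, so the retained protein mainly reflects surface binding.
4. Blot the lysates with the inputs, so that poor detection isn't mistaken for poor binding. Don't assume that the probe has native affinity or all of Tau's partners.
5. Let the blot decide the next step. If neither Tau protein is retained, test the assay on a culture known to bind Tau. If only the probe is weak, check its integrity, then move or shrink the tag and repeat. If it resembles untagged Tau and exceeds free enzyme, begin labeling.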